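Dear student,

A chase of unlabeled metal is meant to reveal how fast bacteria export a radioactive one. Near a growth-inhibiting dose, though, it overloads them and can slow the loss of label, possibly by inhibiting the cells or diluting the tracer inside. Pushing harder can make matters worse.

Likewise, MitoTracker Red is meant to outline mitochondria, yet in living plants it can make them look elongated, for reasons still unproven. Every stained control carries the error. Each procedure alters the answer it was brought in to obtain.

Now to your proposal.

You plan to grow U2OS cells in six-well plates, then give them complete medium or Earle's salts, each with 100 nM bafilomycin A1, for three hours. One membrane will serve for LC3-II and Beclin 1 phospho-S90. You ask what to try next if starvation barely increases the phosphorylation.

Your controls, too, spend the experiment in an active reagent, and may be far from rest. Bafilomycin is your chase or dye. Besides blocking degradation, this dose induces S90 phosphorylation in fed cells, probably through oxidative stress. A raised denominator could make you dismiss a healthy response.

Before starving them longer, add fed and starved wells without bafilomycin. Unlike the chase, your reagent can be omitted altogether for this readout. Judge starvation from that pair, with phospho-S90 normalized to total Beclin 1, and compare the two fed lanes to size the drug effect. If it rivals starvation, look for a shorter exposure that still accumulates LC3-II with little phosphorylation.

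With best wishes,
Your mentor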